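Colour develops when lysine hydrochloride is added to stop glutaraldehyde cross-linking. It develops fastest at a middling dose, and a large excess slows it, probably through the salt that comes along with the lysine.

Ascorbate fuels a copper enzyme that cleaves cellulose. When that reaction stalls, fresh enzyme with extra ascorbate can achieve less than fresh enzyme alone, probably because the surplus generates damaging peroxide. In each case, a necessary ingredient becomes a hindrance.

Exercise.

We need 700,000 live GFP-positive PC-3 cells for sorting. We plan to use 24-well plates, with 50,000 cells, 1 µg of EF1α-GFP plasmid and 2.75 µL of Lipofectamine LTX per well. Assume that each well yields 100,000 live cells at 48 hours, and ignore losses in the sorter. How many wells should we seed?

Solution. The arithmetic rests on a large dose that has never been compared with a smaller one, and an ingredient's side effects can outgrow its benefit. DNA is our lysine or ascorbate, and its probable side effect is an innate response that dampens expression. At 1 µg, expect about 40% positive, which calls for 18 wells and wastes cells and lipid.

That dose is well past the optimum for PC-3. With 0.1 µg and unchanged lipid, expect about 70%, so ten wells should suffice. Before committing, run triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg, each with 2.75 µL of lipid and no empty vector to make up the mass. Multiply viable count by positive fraction, choose the lowest dose at which that yield is near its maximum, and divide 700,000 by the yield per well.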